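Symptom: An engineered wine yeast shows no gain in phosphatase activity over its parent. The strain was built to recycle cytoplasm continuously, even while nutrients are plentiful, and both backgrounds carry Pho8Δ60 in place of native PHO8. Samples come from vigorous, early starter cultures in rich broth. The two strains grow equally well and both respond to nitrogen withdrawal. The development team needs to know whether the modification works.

**Possible cause:** The yeast may be multiplying too quickly for activated reporter to build up. A growing culture holds approximately flux × doubling time / ln 2 above background, or around two hours' production at a 90-minute doubling time. A real difference can therefore sink into the background even between strains with identical growth. Nitrogen withdrawal halts division, so passing that control does not prove the assay is sensitive in a starter culture.

**Remedy:** Block division while keeping the cells fed.

1. Grow at least three starters of each strain overnight at 30 °C without letting them leave log phase. Use synthetic medium as well where possible.
2. Bring each to OD600 0.3, save a time-zero sample, and split it three ways.
3. To nine volumes of the first portion, add one volume of 2 M hydroxyurea freshly dissolved in matching medium. The resulting 200 mM arrests cells in S phase. Do not use rapamycin, which is itself an inducer.
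4. Keep the second portion growing exponentially with plain medium, and deprive the third of nitrogen for four hours.
5. Pellet 15–20 OD units from each fed portion after four and eight hours. Track OD, since industrial strains may respond differently to the drug.
6. Normalize activity to protein and compare the two arrested strains.

**Interpretation:** A progressive increase confined to the engineered strain indicates that the modification works. No increase after arrest is stronger evidence of failure than the original result. An increase in the parent points to drug stress and leaves the question open.

**Verification:** Sch9 Thr737 should remain phosphorylated relative to starved cells, confirming active TORC1. The signal should disappear without Atg17 and persist without Atg19. A need for Atg11 does not establish selectivity. Use electron microscopy to seek autophagic bodies in an untreated pep4Δ derivative.

**Limits:** Support comes from one overactive Atg13 variant, with dilution inferred rather than measured, so run these checks in your own background. Treat the values as relative, because cells can enlarge during arrest.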